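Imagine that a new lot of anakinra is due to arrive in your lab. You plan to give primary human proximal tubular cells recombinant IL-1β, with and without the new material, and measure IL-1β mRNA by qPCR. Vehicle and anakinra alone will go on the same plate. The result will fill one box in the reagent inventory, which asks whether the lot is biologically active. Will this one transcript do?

Now, these cells and this drug may ring a bell. Anakinra can take IL-1β mRNA down about tenfold in them while Fas mRNA stays almost fully induced by the very same IL-1β. The likely reason is that Fas needs so little ligand that the leftover signal is enough. That matters whenever you use a fall in one transcript to interpret the lack of a fall in another.

But look at what the inventory asks. It asks whether the lot is active. You are making no claim about a second gene, so there is no unchanged response for you to misread. A transcript known to respond to anakinra is just the tool for the job.

So run the four conditions as planned. Confirm that IL-1β raises the transcript above vehicle, and that the cells given anakinra alone look healthy. Then compare the stimulated wells with and without the drug. If the new lot clearly suppresses the induction, write "active" in the box and put the lot into use.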